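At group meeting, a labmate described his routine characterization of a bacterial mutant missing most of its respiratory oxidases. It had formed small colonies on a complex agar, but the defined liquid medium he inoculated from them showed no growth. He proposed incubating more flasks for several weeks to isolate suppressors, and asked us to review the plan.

A suppressor hunt is premature, because the preceding medium can decide whether a culture starts. Cta1-only Bordetella bronchiseptica grows almost normally in Stainer-Scholte broth after passage on the matching agar, but fails when picked from Bordet-Gengou plates. One qualitative example cannot predict his organism's behavior, so he should check. He should make a solid version of his liquid medium, passage mutant and wild type on it once, and compare equal inocula from the old and new agars. If only the new agar yields growing mutant cultures, history is the likely explanation, and sequencing can check for secondary mutations.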